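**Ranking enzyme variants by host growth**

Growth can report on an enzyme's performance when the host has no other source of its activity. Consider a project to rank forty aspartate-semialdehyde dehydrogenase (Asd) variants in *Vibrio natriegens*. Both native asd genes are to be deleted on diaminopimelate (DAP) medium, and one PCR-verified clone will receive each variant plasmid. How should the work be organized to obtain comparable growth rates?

The whole ranking depends on an empty host that may be unobtainable. In *V. natriegens*, deleting the remaining asd gene gives no mutants on 0.25 g/L DAP. This unexplained result has thin support from a single background, so test your own strain before cloning forty variants.

Make a single asd mutant, which needs no supplement. Give one culture a plasmid with wild-type asd, omitting the homology arms and any guide target. Give another the empty vector, along with DAP, lysine, threonine and methionine. Attempt the second deletion in both at once, and genotype the chromosome by PCR.

If the fed culture produces DAP-dependent mutants, the original design stands. If neither culture produces mutants, investigate editing and asd expression. If only the complemented one does, try installing each variant before the final deletion, then compare growth among verified mutants. Leave unrecovered variants unranked, since failed construction is not a growth measurement.

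Complementing first is conventional for essential genes, though unconfirmed in this case. Until feeding is demonstrated, budget for a separate final deletion for every variant.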